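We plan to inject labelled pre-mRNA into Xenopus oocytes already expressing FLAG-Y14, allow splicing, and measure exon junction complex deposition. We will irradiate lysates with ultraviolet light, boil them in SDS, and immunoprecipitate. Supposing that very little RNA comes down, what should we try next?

Your method assumes that only a chemical bond can carry the signal through stringent handling. Well-protected features often persist unaided. Brain sections digested with protease for expansion microscopy can still be restained, possibly because antibody targets survive.

Your durable feature may be the complex itself. Y14 holds RNA indirectly, so boiling breaks its connection, and a faint band would understate deposition.

In human extracts, MAGOH–Y14 locks eIF4A3 around RNA firmly enough to withstand 1% Empigen BB without crosslinking, while merely recruited eIF4A3 is removed. I suspect that frog complexes behave similarly. Omit irradiation and boiling, split the lysate, and give one half 1% Empigen during binding and all washes. Include a known deposition substrate, intronless RNA and tag-only oocytes. If resistance carries over, Y14 should recover spliced RNA above background in both halves.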